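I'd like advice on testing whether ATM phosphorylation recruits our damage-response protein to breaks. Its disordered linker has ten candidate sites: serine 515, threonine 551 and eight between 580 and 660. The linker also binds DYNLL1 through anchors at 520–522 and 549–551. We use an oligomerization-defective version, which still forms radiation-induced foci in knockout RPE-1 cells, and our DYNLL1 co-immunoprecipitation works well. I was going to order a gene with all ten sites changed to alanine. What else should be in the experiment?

Change the order so that your main construct retains serine 515 and threonine 551. The threonine is in an anchor, and the serine is also at risk, because DYNLL1 holds a strand of roughly eight residues extending mainly upstream. Small losses at two motifs accumulate. With oligomerization disabled, they could eliminate foci even if phosphorylation plays no part.

1. Mark the footprints. Use a structure if one exists. Otherwise take each anchor, at least five residues before it and a short margin after it, here about 515–524 and 544–553. Count borderline sites as inside.
2. Build the main mutant with alanines at the eight outside sites only. Within the footprints, neither conservative replacements nor changes to the neighbouring kinase-recognition residue can be assumed safe.
3. Build three more mutants from the parent: 515 alone, 551 alone and both. Keep the 515 change out of the construct that tests the second motif.
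4. Include the parent and a control with both anchors disabled. Score foci at matched expression in the oligomerization-defective backbone, since intact oligomerization can mask even complete loss of the anchors.
5. Quantify DYNLL1 per unit of precipitated bait, looking for partial losses. A band stronger than the anchor control does not show that binding is sufficient.
6. Repeat the binding measurement before and after irradiation. If the parent's binding is unchanged, a mutant's deficit probably reflects the altered site itself.
7. Compare unphosphorylated wild-type and mutant fragments in vitro, where lost phosphate cannot explain a difference. This check matters because direct weakening is inferred from one protein pair and is not proven.

If the eight-site mutant forms foci, those sites are dispensable for foci, although that construct says nothing about 515 or 551. If any mutant loses binding and foci together, you need further evidence before crediting phosphorylation.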